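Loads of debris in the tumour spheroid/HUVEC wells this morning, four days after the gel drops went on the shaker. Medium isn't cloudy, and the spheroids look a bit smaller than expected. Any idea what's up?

Most likely the gel drops are breaking up on the shaker, shedding matrix, HUVECs and the outer cells of the spheroids. That would explain both the debris and the smaller spheroids. Look at a well under the microscope now: ragged or missing drops, translucent flakes and spheroids lying bare would more or less settle it.

If so, move the intact drops into fresh medium with a wide-bore tip and leave them static for a couple of days. Bare spheroids can be re-embedded with fresh HUVECs, but treat them as a separate group. Next time, keep basement membrane gel at about 75% or more after adding cells, set it for 30 minutes at 37°C, and allow two or three static days before shaking at around 60 to 70 rpm. For an assay lasting only a week or so, I'd skip the shaker altogether.

If the drops are intact and the debris is mostly small, round or shrunken cells, suspect HUVEC death instead. They do poorly in ordinary tumour medium, so use complete endothelial medium or a 1:1 mix, feed every two days, and use cells below about passage six. A calcein and propidium iodide stain on one drop will show whether the HUVECs or the spheroids are dying. Smaller spheroids with smooth edges and good viability may simply have compacted, which is normal.

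Contamination is less likely with clear medium, but check at 40x for budding cells, filaments or uniform swimming particles, especially if the medium has turned yellow unusually fast. If unsure, incubate some spent medium in fresh antibiotic-free medium for two days, and discard affected wells if anything grows.

Photograph the wells today and again the day after changing the medium. If little debris returns and the HUVECs are forming cords, carry on. If they're still round by then, I'd restart, running a static plate beside the shaken one to see whether shaking is responsible.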